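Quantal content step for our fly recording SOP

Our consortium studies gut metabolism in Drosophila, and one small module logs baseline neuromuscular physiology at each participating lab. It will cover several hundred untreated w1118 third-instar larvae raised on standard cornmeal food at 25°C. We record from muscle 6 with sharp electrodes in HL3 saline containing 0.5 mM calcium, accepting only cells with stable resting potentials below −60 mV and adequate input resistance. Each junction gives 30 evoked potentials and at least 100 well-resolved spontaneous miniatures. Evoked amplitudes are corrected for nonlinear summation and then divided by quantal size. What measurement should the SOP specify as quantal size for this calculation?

We want the denominator to represent the depolarisation one vesicle produces in the fibre that gave the evoked response. Spontaneous miniatures are the natural estimate, so what we should check is whether something other than single-vesicle size could set their amplitude in these preparations.

Passive membrane properties certainly could, since a leaky or depolarised fibre gives smaller events. But we already screen on resting potential and input resistance, and the remaining differences scale miniatures and evoked responses together. They largely cancel provided we take the ratio within each junction. Noise could hide small events and inflate the average, though with well-resolved miniatures that should be minor. Chance overlaps are also uncommon at ordinary spontaneous rates, and untreated w1118 larvae give us no particular reason to expect a population of giant events.

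Then we have the two motor inputs to muscle 6, whose quanta differ somewhat in size and need not contribute in the same proportions to spontaneous and evoked release. That makes our result a composite estimate for the junction. It would matter if we were assigning release to individual inputs, but it does not undermine a baseline logged identically across labs. Estimating quantal size from evoked fluctuations would be no improvement, because 30 responses give a poor variance estimate, and failures will be too rare at this calcium to count usefully.

The miniature distribution will be skewed to the right, which might tempt us towards the median or mode. However, an evoked response is a sum of quanta, and its expected size is their number multiplied by their mean. A median would systematically inflate quantal content. A hundred events should fix the mean to within roughly five percent, and nonlinear summation is already handled in the numerator.

We should specify quantal size as the arithmetic mean amplitude of the spontaneous miniature potentials, at least 100, recorded from the same junction. Dividing that junction's mean corrected evoked amplitude by this value gives its quantal content. We can be confident that this standard method suits the module.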